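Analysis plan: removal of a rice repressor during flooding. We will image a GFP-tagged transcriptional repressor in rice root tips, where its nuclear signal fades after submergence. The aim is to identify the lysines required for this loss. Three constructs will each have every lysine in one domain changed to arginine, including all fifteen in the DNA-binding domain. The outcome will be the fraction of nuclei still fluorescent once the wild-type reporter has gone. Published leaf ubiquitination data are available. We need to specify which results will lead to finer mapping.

A domain construct that fades normally will be classified as unresolved. For histone H1.1 in Arabidopsis female spore mother cells, a large folded-domain block of substitutions is depleted like wild type even though one of them alone makes the protein persist. We will assume that this is possible in rice roots, where it is not established. Following up only persistent blocks could therefore discard the required lysine.

Lysines will be ranked by the leaf ubiquitination data, whatever their domain's result. About six leading candidates will be changed to arginine together. If that set persists, it will be split into one construct mutated only at the suspected site and one mutated at the remaining sites. If it fades, its candidates will be tested singly.

Each construct will be imaged alongside wild type and scored blind in several independent lines. Unexpected negatives will be sequenced. A persistent single mutant will be reported as identifying a lysine needed for normal removal, without claiming ubiquitin attachment there.

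The best-supported DNA-binding-domain lysine will receive its own construct even if the fifteen-site mutant disappears on schedule.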